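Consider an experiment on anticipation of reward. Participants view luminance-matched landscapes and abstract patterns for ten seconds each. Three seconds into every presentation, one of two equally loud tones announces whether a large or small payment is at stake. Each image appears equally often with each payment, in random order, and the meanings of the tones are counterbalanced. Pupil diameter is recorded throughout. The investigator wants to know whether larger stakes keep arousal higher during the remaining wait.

Most analysts would begin by setting aside the response to picture onset and averaging a late stretch of the trace. Here that choice is correct.

It would be a poor choice if the aim were to compare the pictures themselves. Even at matched luminance, visual categories can produce different pupil responses within roughly half a second, including brief constrictions that a late average misses. Such questions call for scoring the entire presentation and examining the early slope. In this design, however, the payment is unknown until three seconds have passed, and both payments accompany the same images. The opening seconds cannot contain an effect of the announced stake, and the hypothesis concerns a sustained state.

The conventional analysis therefore has five steps.

1. Remove blinks and tracking losses, interpolate short gaps, and reject badly affected trials using the same rule for both payments.
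2. Calculate a baseline from the half second before the tone, between 2.5 and 3 seconds after picture onset.
3. Fix the scoring window before inspecting the outcome. An interval from five to ten seconds after picture onset allows the immediate response to the sound to subside. For each trial, calculate score = mean diameter in that window − baseline diameter.
4. Average the scores by participant and payment. Subtract the small-payment mean from the large-payment mean for each person, and report the group difference with a confidence interval and a paired test.
5. Plot the complete traces to see whether the difference persists through the wait. Confirm that gaze was similar between conditions, and look at absolute diameter wherever a curve flattens, because pupils approaching 8 mm have little capacity for further dilation.

A reliably positive difference supports the conclusion that higher stakes sustain greater pupil-linked arousal while participants wait.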